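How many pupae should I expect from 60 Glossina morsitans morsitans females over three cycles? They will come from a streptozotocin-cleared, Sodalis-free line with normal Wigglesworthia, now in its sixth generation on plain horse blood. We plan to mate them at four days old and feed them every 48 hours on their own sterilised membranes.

Best answer: Picking up Sodalis from shared feeders is no concern, since yours are separate.

Your forecast does assume fertility in a line made with a drug, and a drug can injure an animal while sparing the microbes it needs. Streptozotocin at 2.5–20 µg/ml stops tsetse breeding after one cycle despite normal Wigglesworthia, probably by poisoning the fly, which is why such lines are founded at 0.5 µg/ml.

That injury requires exposure, though, and neither your females nor their mothers will have drunk any. Use the ordinary forecast of up to one larva per surviving female per cycle. Your ceiling is 180 pupae, so subtract your usual deaths and abortions and set out cages for the remainder.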